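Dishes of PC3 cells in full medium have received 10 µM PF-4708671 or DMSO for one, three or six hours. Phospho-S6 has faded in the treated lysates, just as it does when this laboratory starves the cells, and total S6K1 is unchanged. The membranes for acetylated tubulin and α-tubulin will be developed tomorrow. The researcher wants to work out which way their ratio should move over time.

Let T be total S6K1 and p its fraction phosphorylated at Thr389. Suppose acetylation follows the dephosphorylated pool, U = T(1 − p). Starvation reduces p, enlarging U. PF-4708671 stops catalysis but increases p, so U shrinks despite constant T. Phospho-S6 falls either way and cannot reveal this difference.

It follows that F = (acetylated/total tubulin, drug)/(acetylated/total tubulin, time-matched DMSO) should slide below one as exposure lengthens. The premise is a working model with sparse support and supplies no magnitude. Check it by measuring whether phospho-Thr389 rises as F declines.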